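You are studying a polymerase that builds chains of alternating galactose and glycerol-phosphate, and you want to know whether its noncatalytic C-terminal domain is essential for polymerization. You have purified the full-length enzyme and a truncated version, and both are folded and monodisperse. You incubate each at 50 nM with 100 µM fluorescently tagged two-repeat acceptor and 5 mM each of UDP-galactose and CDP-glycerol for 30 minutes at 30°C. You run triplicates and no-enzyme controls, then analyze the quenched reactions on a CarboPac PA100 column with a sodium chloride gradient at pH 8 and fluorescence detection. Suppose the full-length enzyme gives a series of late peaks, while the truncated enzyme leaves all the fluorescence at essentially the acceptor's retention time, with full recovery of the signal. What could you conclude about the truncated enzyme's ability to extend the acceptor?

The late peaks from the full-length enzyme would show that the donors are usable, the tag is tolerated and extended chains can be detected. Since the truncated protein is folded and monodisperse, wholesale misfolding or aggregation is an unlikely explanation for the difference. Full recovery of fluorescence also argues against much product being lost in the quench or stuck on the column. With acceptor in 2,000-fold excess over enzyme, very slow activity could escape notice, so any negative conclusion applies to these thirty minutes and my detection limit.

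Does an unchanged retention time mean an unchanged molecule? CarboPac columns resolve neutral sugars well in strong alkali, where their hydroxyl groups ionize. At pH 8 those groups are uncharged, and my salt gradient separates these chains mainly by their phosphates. That rule has been found experimentally to fail for short chains of this particular polymer, though the evidence is thin. Glycerol-phosphate lengthens retention, but galactose shortens it, and the two shifts can nearly cancel over at least five added repeats. My acceptor is short enough for its early products to fall in that range.

The late peaks from the full-length enzyme would thus validate detection of longer chains only. If truncation merely slowed the enzyme, or made it release its product after each transfer, it could spread a few repeats over many acceptors and give exactly the trace described. I would have evidence of less long polymer, with no verdict on whether extension occurs or whether the domain is essential.

I will analyze the same reactions on a 25% polyacrylamide gel, with unreacted acceptor alongside, reading fluorescence first and then staining with Alcian blue and silver. Several tagged bands beyond the acceptor would demonstrate repeated transfer. If I see only the starting band, I will report no detectable extension under these conditions once a short extended standard has shown that the gel could have revealed it.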